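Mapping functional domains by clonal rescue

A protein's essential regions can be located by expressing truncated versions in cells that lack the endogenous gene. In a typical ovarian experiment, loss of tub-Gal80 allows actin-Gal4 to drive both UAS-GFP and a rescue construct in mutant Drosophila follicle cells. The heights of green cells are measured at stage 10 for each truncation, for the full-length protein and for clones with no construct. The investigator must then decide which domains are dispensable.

A green cell of normal height demonstrates rescue only if it is mutant. Beginning at stage 6, cells retaining Gal80 may also express GFP, probably through incomplete repression of actin-Gal4. When they form a fraction f of green cells, the measured defect shrinks to roughly (1 − f) times its true size, and an inactive truncation can seem partly functional.

Rescue should therefore be assessed before stage 6 wherever the phenotype permits. A stage 10 assay requires the following precautions.

1. Place ubiquitin-driven nuclear RFP on the Gal80 chromosome arm, and measure only green cells lacking RFP.
2. Separate ovarioles gently with needles, postponing pipetting until after fixation. Injury can strip markers and staining from apparently intact cells.
3. Seek twin spots, disregarding the naturally bright polar and stalk cells. Reject patches with condensed DNA and diffuse nuclear signals.
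4. Process matched flies lacking FLP identically. These reveal both false RFP-negative patches and the extent of GFP leakage, which has been described only qualitatively.

Call a domain dispensable for this phenotype only when its deletion construct rescues independently identified mutant cells.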